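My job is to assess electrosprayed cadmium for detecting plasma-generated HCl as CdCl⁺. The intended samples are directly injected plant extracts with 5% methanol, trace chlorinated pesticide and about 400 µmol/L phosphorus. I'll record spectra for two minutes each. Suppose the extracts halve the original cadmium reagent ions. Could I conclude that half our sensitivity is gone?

I would be letting one signal speak for another, which overstates damage when the second has alternative routes. Cells that exclude a control virus particle can still admit others, probably by different entrances. Converted cadmium ions might likewise remain useful, and I could reject a workable reagent.

With lead, depletion in phosphorus overstates chlorine loss about threefold, probably because PbH₂PO₄⁺ still ionizes HCl. Cadmium's aqueous formation constants are encouraging, with chloride's log K above 1 and above nitrate's, but they only justify a suspicion. I'll inject fixed chlorine with increasing phosphorus, record CdCl⁺ and reagent ions separately, and scan for new cadmium species. Any correction will come from the measured chlorine response, checked in spiked extracts.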